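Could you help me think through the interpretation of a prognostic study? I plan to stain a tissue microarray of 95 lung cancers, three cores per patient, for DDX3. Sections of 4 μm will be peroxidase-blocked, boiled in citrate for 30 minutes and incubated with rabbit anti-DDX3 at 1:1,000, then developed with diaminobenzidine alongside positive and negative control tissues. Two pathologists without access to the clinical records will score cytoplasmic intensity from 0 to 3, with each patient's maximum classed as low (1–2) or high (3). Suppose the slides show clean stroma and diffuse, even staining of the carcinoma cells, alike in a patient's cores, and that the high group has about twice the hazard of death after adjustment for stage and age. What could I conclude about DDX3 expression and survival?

The first thing to settle is whether the score fairly represents each tumour. You are recording intensity without the proportion of positive cells, and taking the maximum of three cores. In a patchy tumour, one small dark focus could put a patient in the high group even though most of the cancer expressed little DDX3. That requires appreciable variation within or between cores, however, and your slides show neither. With diffuse, even staining, the stained proportion is close to 100% throughout, so an H-score would essentially be the intensity multiplied by a constant. With matching cores, the maximum is also the typical value. Your patients would fall into the same groups either way.

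The rest of the design supports taking the scores at face value. Clean stroma and properly behaving control tissues argue against general background staining, and blinding prevents knowledge of the outcome from influencing the pathologists. Adjustment means that the association is not readily explained by the high group being older or having more advanced disease.

Precision depends mainly on the number of deaths. As a rough illustration, 60 deaths spread over reasonably balanced groups would give a hazard ratio of 2 a 95% confidence interval of about 1.2 to 3.3. Report your actual interval alongside the Kaplan–Meier curves and the agreement between scorers. As this is an observational study, it addresses prognosis and cannot tell you whether DDX3 drives the poorer outcome.

Provided that your interval excludes 1, you can conclude that high cytoplasmic DDX3 expression is associated with shorter survival in this cohort, independently of stage and age. Patients with strongly staining tumours had about twice the rate of death at any given time as those with weak or moderate staining, which makes DDX3 a candidate prognostic marker worth validating in a separate cohort.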